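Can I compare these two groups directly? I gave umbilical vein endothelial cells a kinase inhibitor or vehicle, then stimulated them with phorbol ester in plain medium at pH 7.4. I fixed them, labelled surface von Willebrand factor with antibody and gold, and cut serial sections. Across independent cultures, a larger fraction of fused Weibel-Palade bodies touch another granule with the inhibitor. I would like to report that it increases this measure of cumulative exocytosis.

Yes, you can. Trouble arises when antibody is present during stimulation. It traps cargo and, combined with actin disruption, can greatly increase cumulative fusion, probably by stalling membrane retrieval. Actin disruption alone merely leaves granules open longer. Your antibody arrived after fixation, so it could not have influenced secretion.

Calculate the fraction for each culture and report inhibitor minus vehicle, with a confidence interval. That difference is the inhibitor's own effect. Describe membrane contact as a proxy for fusion, and leave open whether the inhibitor acts on release, retrieval or something else.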